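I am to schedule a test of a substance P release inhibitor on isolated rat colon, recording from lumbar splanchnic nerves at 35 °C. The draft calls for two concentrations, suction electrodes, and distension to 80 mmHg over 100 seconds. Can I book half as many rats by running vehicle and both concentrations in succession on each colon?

The saving depends on the stimulus being quick, and I haven't established that a quick stimulus uses the pathway at all. Machinery recruited by heavy demand can be disabled unnoticed while demand stays low. Cells short of the export protein SEC23A are like this: transport is nearly normal with little cargo and clearly slower with plenty, probably because a related protein covers modest loads.

My short ramp could be the modest load, in which case I would efficiently collect a false negative. In mouse colon, such ramps show no detectable substance P component, whereas long, high-pressure ones owe about a third of their response to it. Duration is the likely reason, though pressure may matter too. For rats this is only a suspicion, so I'll book a pilot first.

I'll start from the mouse procedure: two reference ramps to 40 mmHg, treatment, then a single ramp to 120 mmHg, normalised to the second reference. Mice take 1 mL/h, but a larger colon will need the rate adjusted to give about ten minutes. I'll compare vehicle with an NK1 antagonist effective in rats, testing brief ramps separately. If only the long response shrinks, I'll adopt that protocol and budget one colon per treatment.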